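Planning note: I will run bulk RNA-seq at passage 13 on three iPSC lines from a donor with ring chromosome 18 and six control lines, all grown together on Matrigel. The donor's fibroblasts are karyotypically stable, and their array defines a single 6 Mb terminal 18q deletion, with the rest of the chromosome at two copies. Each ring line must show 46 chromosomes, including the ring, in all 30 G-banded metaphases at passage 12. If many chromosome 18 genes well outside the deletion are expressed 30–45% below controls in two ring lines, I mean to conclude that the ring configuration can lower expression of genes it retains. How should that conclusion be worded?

The claim depends on the word "retains", so I need to know that the affected genes are still present at two copies in the cells I sequence. A drop of 30–45% is uncomfortably close to what a single copy in most cells would give.

Could the ring simply have been lost? Finding it in all 30 metaphases argues against ring-free cells above roughly 10%, and one more passage is unlikely to produce the 60–90% monosomy needed. The same check excludes takeover by cells that replaced the ring with a duplicate normal homolog. Growing the lines together limits batch effects, and although donor background can shift individual genes, it would not readily explain a large excess of reductions on one chromosome.

But seeing a ring does not tell me what it contains. Sister chromatid exchange can produce dicentric rings that break and reseal with material missing, and reprogramming followed by clonal expansion can fix such a derivative. Banding is hard to read on a ring, so even a loss of many megabases could pass as 46 chromosomes with r(18). The array describes the fibroblasts, whose stability does not guarantee stability in iPSCs. Having two affected lines and a third unaffected, all carrying rings, would fit clone-specific deletions at least as well as variable silencing.

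RNA alone cannot settle this, because deleting an allele and silencing it both lower expression and skew allelic balance. I need copy number from the sequenced cultures themselves.

I will run SNP arrays on DNA from the same passage 13 harvests before attributing anything to ring configuration. Further deletion is an unproven risk, but I am confident the karyotypes cannot exclude it. Until two copies are confirmed, I will write: "Two of three ring lines showed reduced expression of chromosome 18 genes outside the fibroblast-defined deletion; additional loss of ring material has not been excluded."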